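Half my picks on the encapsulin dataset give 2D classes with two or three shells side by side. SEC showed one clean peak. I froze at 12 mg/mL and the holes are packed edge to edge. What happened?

Most likely the grid is simply too crowded, so neighbouring shells fall inside the extraction box and get averaged together. With a clean SEC peak and packed holes, the sample is probably fine.

You can probably rescue this dataset:

- Check the picks on a few micrographs. If they land between shells, repick with a single-shell template and a minimum separation of about 0.8 to 0.9 shell diameters.
- Rerun 2D with a circular mask about 10% wider than one shell and 100 to 200 classes. Turn off automatic recentring if it drags classes towards the gaps.
- Keep classes with a sharp central shell even if neighbours show, since those should average away in 3D.

For the next grids, try 2 and 4 mg/mL with the same blotting conditions. If dilution empties the holes, use a thin continuous carbon support at roughly 0.1 to 0.3 mg/mL.

The less likely explanation is real association, which could be reversible and lost on dilution during SEC. The dilute grids will distinguish the two, as will a quick negative stain at about 0.05 mg/mL for stable clusters. If shells still touch in otherwise sparse fields, check that the SEC peak wasn't in the void, try 300 mM NaCl, and spin for ten minutes at 16,000 g before freezing.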